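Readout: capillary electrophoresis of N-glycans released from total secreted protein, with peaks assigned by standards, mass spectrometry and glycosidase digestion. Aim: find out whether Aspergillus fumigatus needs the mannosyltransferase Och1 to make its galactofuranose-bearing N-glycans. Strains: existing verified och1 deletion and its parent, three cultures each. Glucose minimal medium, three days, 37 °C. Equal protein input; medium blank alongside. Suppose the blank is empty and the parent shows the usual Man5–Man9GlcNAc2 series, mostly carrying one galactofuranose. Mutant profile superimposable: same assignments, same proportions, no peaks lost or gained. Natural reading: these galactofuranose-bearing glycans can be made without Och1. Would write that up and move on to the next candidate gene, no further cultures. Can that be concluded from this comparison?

The claim is that these glycans can be made without Och1, so I need to know whether they could appear in the mutant profile without being made by cells lacking the enzyme.

Could they come from somewhere else? Glucose minimal medium supplies no glycoprotein, and the empty blank covers medium and reagent background. Residual Och1 would matter in a knockdown, but this is an established, verified deletion, so even the inoculum has none to pass on.

Could the peaks be misidentified? Galactose and mannose have the same mass, and co-migration alone would be weak evidence. Here, though, standards, mass spectrometry and glycosidase digestion support the assignments together. A different set of structures would have to mimic the whole series in the same proportions, which I don't find credible.

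Equal protein input could hide a change in total secretion, and pooling proteins could hide a change on one minor glycoprotein. Long mannan chains or wall-bound material might also escape this readout. Those limits would matter if I claimed that Och1 does nothing, but none undoes the presence of these glycans in the mutant. Likewise, another mannosyltransferase might substitute, but then the glycans are still being made without Och1. A role under other growth conditions wouldn't contradict that either.

Are three cultures enough? They might miss a small shift, but a requirement predicts loss or severe depletion of the major peaks, which would be obvious. Complementation would have no phenotype to rescue.

The conclusion rests on positively identified products in a null strain, and it holds. If the profiles come out as described, I'll write that Och1 is not required for these galactofuranose-bearing N-glycans on secreted protein under these conditions, and move to the next gene with no further cultures.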